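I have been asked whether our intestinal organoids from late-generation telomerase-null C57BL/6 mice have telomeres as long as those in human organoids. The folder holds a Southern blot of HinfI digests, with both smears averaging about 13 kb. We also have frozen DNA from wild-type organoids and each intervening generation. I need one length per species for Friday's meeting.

Mouse HinfI fragments carry roughly 10 kb of subtelomeric DNA, while human ones carry only a few kilobases. My matching smears could therefore hide mouse repeats about a third as long. I'll load equal amounts of digested DNA from every generation on one gel, regress mean fragment length on total telomeric signal, and subtract the intercept, which is the length remaining at zero repeats. The human value needs its own offset. Friday's slide will compare corrected lengths with their uncertainties, and if little remains after subtraction, I'll request nanopore sequencing.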